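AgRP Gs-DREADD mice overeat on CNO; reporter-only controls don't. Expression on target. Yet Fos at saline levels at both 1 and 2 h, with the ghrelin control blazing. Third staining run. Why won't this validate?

Most likely your DREADD works and Fos is the wrong readout. In AgRP neurons, Gs can phosphorylate CREB and increase AgRP release and feeding without detectably inducing Fos. CREB activation alone doesn't guarantee Fos, which is best driven by strong firing and calcium entry, as with Gq. The feeding effect, clean reporter controls and on-target expression are already good validation, and ghrelin shows that the stain works. I wouldn't do a fourth run.

Instead, stain for phospho-CREB (Ser133), starting with your spare two-hour sections, since pCREB can still be raised then. For a new cohort, perfuse two hours after CNO (1 mg/kg intraperitoneally). Compare DREADD mice given CNO or saline with reporter-only mice given CNO, starting with four to six per group and setting final numbers from the pCREB difference and spread. Use fed mice early in the light phase, habituated to injections for several days, since fasting and stress raise the baseline. A separate group fasted for 20 hours provides a positive control. Fix quickly, add a phosphatase inhibitor such as sodium fluoride to the buffers, and score the percentage of reporter-positive cells with pCREB, blind and per mouse. Measure nuclear intensity too, as counting can miss the shift if basal pCREB is high.

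A less likely possibility is food access. If the mice could eat between CNO and perfusion, feeding may have suppressed AgRP activity enough to blunt a modest Fos response. Remove food at injection next time and stain a spare series for Fos. If it appears, that was probably the cause. If your mice already had no food, or the ghrelin mice ate freely too, this is much less likely.

Should pCREB be ambiguous, try perfusing at 15 to 30 minutes or a phospho-PKA substrate antibody, or measure Agrp transcripts by RNAscope or qPCR two hours after dosing. The most direct fallback is imaging a Cre-dependent cAMP or PKA sensor in slices while applying CNO, with forskolin as the positive control. I'd choose that over patching, since a working Gs receptor may not depolarise these cells.

In the paper, report the flat Fos alongside the pathway readout, with a confidence interval since a small effect remains possible, and don't exclude mice for lacking Fos. Describe the manipulation as stimulating Gs signalling in AgRP neurons, without claiming that firing increased or stayed unchanged.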